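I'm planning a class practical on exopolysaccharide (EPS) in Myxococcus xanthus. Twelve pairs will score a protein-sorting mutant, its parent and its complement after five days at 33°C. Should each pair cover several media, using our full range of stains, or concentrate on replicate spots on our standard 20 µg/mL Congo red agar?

Your cells must grow in the substance that scores them, and a measurement that stresses its subject can create the apparent defect. Chilled plants in bright light offer a warning: frequent flashes used to measure photosynthesis can apparently depress it, mimicking cold injury.

Congo red at your dose can inhibit envelope mutants, and a sorting mutant may be one. Students could mistake scant growth for scant EPS, then be convinced by the complement, which also regains dye resistance.

So use several media. Have them plate triplicate tenfold dilutions with and without Congo red, and compare plating efficiencies. Add separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, checking for comparable growth. If survival drops but both stains look normal, they should report dye sensitivity with no detectable EPS defect.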